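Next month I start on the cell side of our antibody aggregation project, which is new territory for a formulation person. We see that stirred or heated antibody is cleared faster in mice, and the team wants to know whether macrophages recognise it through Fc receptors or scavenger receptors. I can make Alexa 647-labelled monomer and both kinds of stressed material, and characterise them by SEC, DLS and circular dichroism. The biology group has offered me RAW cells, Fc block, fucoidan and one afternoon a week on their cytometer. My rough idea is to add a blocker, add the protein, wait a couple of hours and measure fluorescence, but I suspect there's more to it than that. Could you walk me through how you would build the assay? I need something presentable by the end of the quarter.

Your outline is right. The main additions are proving that the blockers work and separating binding from uptake. I'd build it in this order, over about eight cytometer afternoons.

1. Prepare the material. Label at about two dyes per antibody, remove free dye, then stress portions of that batch. Measure fluorescence per milligram and aggregate content afterwards, including SEC recovery, since large aggregates never elute. Don't filter the stressed samples, and check endotoxin, which activates RAW cells.

2. Find the conditions in two sessions. Seed 200,000 cells per well in 24-well plates the day before. Try 1, 10 and 50 µg/mL for 30, 60 and 120 minutes in serum-free medium, choosing a low dose where uptake is still rising.

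3. Fix the readout. Wash three times in cold PBS, lift gently and record median fluorescence from 10,000 live single cells. Include cells alone and 4 °C samples to estimate surface binding.

4. Validate the blockers in two sessions. Start with 10 µg/mL Fc block and 100 µg/mL fucoidan, added 30 minutes early and left in. They should reduce uptake of labelled IgG immune complexes and acetylated LDL, respectively. Use an isotype antibody and chondroitin sulfate as negative controls.

5. Run the comparison on three separate days. Test monomer, stirred and heated material with vehicle, each blocker and both together, in triplicate. Greater inhibition with both suggests that both receptor families contribute. Keep the last session spare.

Standard Fc block targets CD16 and CD32, so a negative result doesn't exclude other Fc receptors, particularly CD64. If the answer is ambiguous, compare similarly aggregated Fc-silent antibody or F(ab')2. Also check by DLS that fucoidan doesn't alter your aggregates.

For the presentation, plot brightness-corrected uptake and percentage inhibition for each material, showing each day's result. If cytometer time gets tight, use a fixable viability dye, fix in 2% paraformaldehyde for 15 minutes, wash and refrigerate in the dark, so you can read two experiments in one afternoon.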